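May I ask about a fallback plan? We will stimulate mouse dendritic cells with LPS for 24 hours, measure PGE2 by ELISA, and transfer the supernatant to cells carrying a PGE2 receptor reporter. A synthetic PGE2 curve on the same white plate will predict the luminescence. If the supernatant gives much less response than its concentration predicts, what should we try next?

Start with the prediction, which assumes that everything one assay sees is the substance the other responds to. When an indicator has several sources, assigning it all to one makes that source look too large. Microbiologists who infer benzene consumption from nitrite can calculate considerable early degradation before any has occurred, probably because other community members produce nitrite while using vitamins.

Your ELISA signal could be that nitrite, with other lipids from the dendritic cells supplying part of it. The predicted luminescence would then be too high, and you might spend months hunting a receptor antagonist that doesn't exist.

Activated macrophage supernatants can read notably higher in a nominally specific PGE2 ELISA than by LC-MS/MS, probably owing to other cyclooxygenase products. Results differ from lab to lab, and extending this to dendritic cells is a suspicion that needs testing.

Snap-freeze paired cell-free aliquots and send one set for LC-MS/MS. Ask for 2–3 ng of PGE2-d4 per mL before extraction, and for standards showing that PGD2 elutes separately. If overestimation explains the shortfall, the new value should be lower and should predict your reporter better. Until then, use the ELISA only to compare prostaglandin output, and base the absolute prediction on LC-MS/MS.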